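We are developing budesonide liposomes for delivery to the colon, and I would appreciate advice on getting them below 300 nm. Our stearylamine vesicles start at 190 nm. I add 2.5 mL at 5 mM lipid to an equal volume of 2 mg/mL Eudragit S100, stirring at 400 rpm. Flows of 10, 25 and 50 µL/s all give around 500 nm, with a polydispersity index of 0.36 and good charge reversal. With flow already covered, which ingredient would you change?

The usual first move is to add more S100, but surplus polymer cannot by itself stop coated negative vesicles from meeting fresh positive ones. That encounter probably builds clusters, and your additions allow it for at least 50 seconds. Three slow flows can thus look identical while a much faster one does better.

Keep your ingredients for now, and raise stirring to 1000 rpm for every batch. Run replicates at 25 µL/s, at 250 µL/s and with the syringe emptied in one stroke, always adding liposomes to polymer. At 250 µL/s, your volume goes in within ten seconds. Continue stirring for 30 minutes on ice.

Judge by reproducibly low size and polydispersity against the uncoated stock, since aggregates show charge reversal too. Flow is settled as unimportant only if the single stroke also changes nothing. Evidence on speed is limited, and your best setting has to be measured.

If particles remain large, compare 1, 2 and 3 mg/mL S100 under otherwise identical conditions. Insufficient polymer causes aggregation, while higher levels carry no guarantee. Check your final choice for clusters by electron microscopy.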